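A PCR band of wild-type size seems to prove that a plant retains an intact gene copy. In polyploids, that can be wrong. When insertions interrupt both copies, the primers may amplify an equally long relative, an error that wild-type controls never expose.

My other reading concerned drug precipitates. One Raman band matching the melted drug suggests amorphous material, yet an unfamiliar crystal form can have that very band. Both times, something missing from the references supplies the expected reading.

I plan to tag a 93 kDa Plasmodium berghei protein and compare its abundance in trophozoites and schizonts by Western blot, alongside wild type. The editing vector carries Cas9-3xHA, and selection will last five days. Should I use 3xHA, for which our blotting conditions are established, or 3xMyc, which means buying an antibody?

With HA, two proteins would answer to one detector, leaving size alone to distinguish them. Whatever matches in size then gets counted as the expected product. Cas9 would be my related locus, and wild type my incomplete reference, so I might overestimate abundance or describe the wrong protein's timing.

In P. falciparum, HA-tagged Cas9 from pDC2-type plasmids can persist after short selection, appearing at about 168 kDa and as a presumed fragment near 95. I don't know whether P. berghei does this, but unlike the drug chemist, I can design the overlap away.

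I'll choose Myc, after checking that the vector encodes no other Myc tag. Should HA become necessary, I'll include a stage-matched Cas9 line without the tagged target, confirm its 168 kDa band, and accept only a resolved band missing from both that line and wild type.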